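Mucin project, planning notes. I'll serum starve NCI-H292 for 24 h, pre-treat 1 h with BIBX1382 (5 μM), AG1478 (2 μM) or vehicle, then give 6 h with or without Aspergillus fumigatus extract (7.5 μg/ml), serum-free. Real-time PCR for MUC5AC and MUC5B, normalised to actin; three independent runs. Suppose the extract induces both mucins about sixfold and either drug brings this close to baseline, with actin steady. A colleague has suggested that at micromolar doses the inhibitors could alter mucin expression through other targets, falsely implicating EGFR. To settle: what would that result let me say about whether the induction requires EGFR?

Both inhibitors are used well above their nanomolar potency against purified EGFR, so other targets deserve consideration. However, cellular ATP competes with them, and low micromolar doses are conventional for complete blockade. They also have different cores, a pyrimidopyrimidine in BIBX1382 and a quinazoline in AG1478. A false result would require both to inhibit another target strongly enough to remove nearly all of a sixfold induction. Some overlap with ErbB2 is possible, but their shared intended target is much the likelier explanation, especially as EGFR is an established driver of mucin expression in NCI-H292.

The solvent, starvation and serum-free medium are common to all groups, although starvation plus EGFR blockade could stress the cells. Toxicity would have to be substantial within seven hours, and steady actin argues against that. The inhibitor-only wells will show whether the drugs simply lower basal expression while leaving the fold induction intact.

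Provided those wells show no comparable fall, the result supports the conclusion that induction of MUC5AC and MUC5B mRNA by the extract requires EGFR kinase activity in these cells. It leaves open whether the extract activates EGFR or relies on its basal activity. Knockdown would add confirmation, but the colleague's concern does not overturn the reading.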